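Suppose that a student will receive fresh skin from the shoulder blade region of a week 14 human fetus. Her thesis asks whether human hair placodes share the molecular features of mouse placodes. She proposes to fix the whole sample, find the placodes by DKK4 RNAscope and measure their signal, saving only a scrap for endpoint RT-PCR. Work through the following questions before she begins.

**1. What will her proposal probably yield, and why is that a problem?**

She should expect a PCR band and blank sections. DKK4 is abundant in mouse placodes but essentially undetectable by RNAscope in uncultured human torso skin of this age. Human placodes do express other WNT targets, and the difference remains unexplained. With DKK4 as her only marker, she could not distinguish unstained placodes from missing placodes or a failed probe. The band would tempt her to blame the assay, although endpoint PCR does not predict in situ signal.

**2. How should she use the sample instead?**

She should split it while it is alive. One part is fixed promptly and co-stained for DKK4 and EDAR, with a negative control probe on a neighbouring section. EDAR reveals the placodes whatever DKK4 does.

A second part tests the probe. Borrowing conditions that work for week 12 scalp, she should keep it on a filter at 37°C for about 20 hours in DMEM supplemented with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. A third part is cultured with vehicle. Both are then fixed and stained like the first. Her figure should place these three beside E17 mouse back skin hybridized with the mouse probe.

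**3. Imagine strong signal after stimulation, faint signal with vehicle and none in uncultured EDAR-positive placodes. What should she conclude?**

The stimulated tissue shows that the probe works, and EDAR shows that she sampled placodes. The faint vehicle signal most likely reflects culture, though that cause is not confirmed. It cannot count as native expression, which is read solely from uncultured skin. Her blank leaves room for trace or brief expression, so "absent" would overstate it. She should end the troubleshooting and write that DKK4 is below in situ detection in week 14 upper back skin.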